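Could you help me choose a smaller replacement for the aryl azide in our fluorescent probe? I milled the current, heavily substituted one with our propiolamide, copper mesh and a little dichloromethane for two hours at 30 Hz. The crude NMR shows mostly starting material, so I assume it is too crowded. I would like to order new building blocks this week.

Your jar contained no reductant, and two hours is short for a hindered pair. Even metallic copper can benefit from sodium ascorbate, and adding it while milling longer may raise the yield severalfold, so hold the order.

With the azide checked for heat and impact stability and free of sodium azide, repeat at about 0.025 mmol with and without 1.0 equivalent of ascorbate. Measure conversion by internal-standard NMR at 3, 6 and 8 hours. Few substrates have been tried this way, so let that check decide. Redesign only if conversion levels off low.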